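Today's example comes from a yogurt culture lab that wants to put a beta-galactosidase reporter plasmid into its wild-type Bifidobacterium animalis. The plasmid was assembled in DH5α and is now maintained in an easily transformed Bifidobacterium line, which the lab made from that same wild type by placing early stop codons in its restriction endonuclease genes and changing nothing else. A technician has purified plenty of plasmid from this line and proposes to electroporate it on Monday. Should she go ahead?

Notice where that easy line came from: it is the recipient itself, with only the endonucleases disabled. Its methyltransferase and specificity genes are intact, so the plasmid carries exactly the methylation that the wild type recognizes as its own.

When would we worry? We would worry if the donor were a different strain, even of the same species. Its methylation could leave the recipient's restriction sites exposed, and might also attract enzymes that cut methylated DNA. Such plasmid can transform worse than unmethylated DNA, so without evidence of compatibility we would prepare it in dam⁻ dcm⁻ E. coli.

Here there is no mismatch, and switching hosts would throw away real protection. She should go ahead. A reasonable start is 250 ng of plasmid with 100 µL of cold, washed cells, held on ice for 15 minutes and pulsed at 1.5 kV for about 5 ms in a 1 mm cuvette. She then recovers them anaerobically for 2.5 hours at 37°C and plates on selective agar alongside a no-DNA control.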